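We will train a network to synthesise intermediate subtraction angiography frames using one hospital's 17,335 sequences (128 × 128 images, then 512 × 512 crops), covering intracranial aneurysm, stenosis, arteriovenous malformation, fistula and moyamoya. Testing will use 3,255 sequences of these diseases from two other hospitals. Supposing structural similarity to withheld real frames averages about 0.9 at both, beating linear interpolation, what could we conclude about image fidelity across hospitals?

If your conclusion later proved wrong despite these scores, where would the mistake have entered? One candidate is that the network learned the characteristic appearances of these five diseases and would do worse on others. That could happen, but it would undermine a claim about unfamiliar conditions. You are asking about other hospitals, and keeping the diseases the same is appropriate for that comparison. Memorising training patients or one site's image characteristics would tend to hurt performance in 3,255 external sequences, so your test can reveal that failure. Patients shared through referral would have to make up a substantial part of both test sets to conceal it, which is unlikely.

The other candidate is the metric. Subtraction angiograms contain a lot of nearly uniform background, which can lift structural similarity while errors in small vessels barely register. That limits how much the absolute value of 0.9 tells you. However, linear interpolation is scored on the same frames and gets the same easy background, and your references are real withheld exposures. To overturn the comparison, the network's advantage would have to come essentially from background handling at both hospitals. Some of it might, but blending also produces ghosting around advancing contrast, which a trained network can plausibly improve. A score restricted to vessels would show how the gain divides.

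You could reasonably conclude that the network's image fidelity carries over to these two external hospitals, averaging about 0.9 in structural similarity and exceeding linear interpolation, for these five diseases at the frame spacing and resolution tested. Agreement at two separate sites makes a lucky match to one hospital's equipment unlikely. Diagnostic equivalence and performance in other diseases are separate questions, and your cross-hospital finding stands without them.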